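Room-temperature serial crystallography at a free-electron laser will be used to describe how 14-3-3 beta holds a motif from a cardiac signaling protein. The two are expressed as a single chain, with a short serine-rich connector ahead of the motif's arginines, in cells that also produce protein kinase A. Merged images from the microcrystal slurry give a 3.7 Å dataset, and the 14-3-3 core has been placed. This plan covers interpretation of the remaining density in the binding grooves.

We will first trace peptide-free density from each nearby conserved C-terminal tryptophan, including symmetry mates, and count residues to the phosphate. A continuous path too short for the intended serine implicates the connector. The kinase can apparently phosphorylate a serine preceding the arginines, and that segment may bind backwards, which copying a standard complex would conceal. Feasible candidates will be refined identically in both directions for each groove, with ties reported as ambiguous. Because evidence for such binding is slight, we will check whether a connector lacking serine and threonine alters the density.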